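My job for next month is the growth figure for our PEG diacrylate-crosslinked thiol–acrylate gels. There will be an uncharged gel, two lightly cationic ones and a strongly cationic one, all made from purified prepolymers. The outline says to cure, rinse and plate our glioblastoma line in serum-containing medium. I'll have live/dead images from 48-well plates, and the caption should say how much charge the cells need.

The caption rests on the uncharged gel, so I need to think about that one first. Merely rinsed, it will support few cells, even with purified prepolymers. Dialysis followed by ethanol lifts its one-week live count about tenfold, level with the strongly cationic gel, which gains nothing. I can't call that residue removal, because the cause is unknown.

So I need two sterile-cast sets of all four recipes. One stays rinse-only. The other gets several days of water dialysis after curing, then an hour in 70% ethanol. Both get three PBS washes and an hour in medium at 37°C, and I'll plate them in one session beside plastic wells.

On days 3 and 7 I'll count live and dead cells and check shape, since cells on lightly charged gels mostly round up by a week despite treatment.

Our line may differ from the one this is known in. If the gap stays, I'll write that it withstands treatment. If it closes, I'll write that treated gels need no charge, and treat every future batch.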